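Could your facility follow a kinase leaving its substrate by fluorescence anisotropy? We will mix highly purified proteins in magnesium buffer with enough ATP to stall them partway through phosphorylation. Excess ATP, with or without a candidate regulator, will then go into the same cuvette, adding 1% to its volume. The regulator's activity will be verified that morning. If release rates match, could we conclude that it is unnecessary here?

An inactive regulator is the usual objection, but your same-day verification covers that.

You are also restarting a stalled intermediate, so we considered whether it could lose anything first. Isolation can carry off weakly bound components while sparing the main assembly. With bead-bound aPKC–Par6–Lgl, washing probably removes ADP from the kinase, letting ATP skip the regulated exchange step and making the regulators seem superfluous.

That requires a step that takes the nucleotide away. Your complex forms and reacts in one cuvette, with negligible dilution, so its ADP and magnesium remain in place.

We would therefore run the paired reactions just as you describe. Matching rates would support the conclusion that, within the precision of the measurement, this regulator is not needed for release under these conditions.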